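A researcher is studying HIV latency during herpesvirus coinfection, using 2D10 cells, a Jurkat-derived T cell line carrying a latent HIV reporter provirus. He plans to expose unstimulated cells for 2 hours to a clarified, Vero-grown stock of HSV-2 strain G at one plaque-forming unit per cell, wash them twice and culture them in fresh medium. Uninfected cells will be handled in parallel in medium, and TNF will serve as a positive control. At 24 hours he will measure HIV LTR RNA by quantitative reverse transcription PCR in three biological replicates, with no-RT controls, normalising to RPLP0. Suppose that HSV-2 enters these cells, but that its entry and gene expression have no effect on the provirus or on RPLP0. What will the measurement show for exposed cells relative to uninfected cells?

Let's draw the two tubes and see what differs. One gets medium, while the other gets virus plus whatever survived clarification, including Vero proteins, small debris and non-infectious particles. We have stipulated that entry and viral gene expression do nothing, so any real rise would have to come from that accompanying material.

Could it wake the provirus? We would need something like a TNF receptor, T cell receptor or protein kinase C signal strong enough to drive the LTR. Vero cells are kidney epithelial cells that make no type I interferon and are not an expected source of substantial TNF. Jurkat cells also respond poorly to many of the debris signals that excite macrophages. At one plaque-forming unit per cell, a stock of ordinary titre is considerably diluted, and we wash it off after two hours. A very weak or contaminated stock could behave differently, but nothing here suggests one. Matched uninfected Vero material would be useful for attributing a rise, though its absence gives us no reason to predict one.

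Could the inoculum fool the PCR instead? Neither Vero nor HSV-2 nucleic acid should supply an HIV LTR target. Monkey RPLP0 might amplify, but washed-off debris should contribute very little beside the RNA of intact Jurkat cells, and the no-RT controls cover proviral DNA.

We should therefore expect exposed cells to show about the same normalised LTR RNA as uninfected cells, a fold change near one around the low latent baseline, while TNF gives a clear increase.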